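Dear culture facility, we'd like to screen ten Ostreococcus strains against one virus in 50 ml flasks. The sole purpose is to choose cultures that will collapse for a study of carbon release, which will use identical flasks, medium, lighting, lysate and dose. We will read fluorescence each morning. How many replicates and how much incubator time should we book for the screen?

Thanks for the details. Screens that sort strains by a single test make us cautious, because the verdict may fail under other conditions. Ostreococcus that looks untouched in liquid can be cleared in soft agarose, though no one knows why. For a host range survey we would book both formats and report each.

That error requires a result to be carried beyond the format that produced it, and your project has no such step. The screen reproduces the conditions of the carbon study, so a strain that lyses only on plates would be of no use to you.

Book flasks alone, with three infected and three control cultures per strain, making sixty, for fifteen days. Choose the strains that collapse consistently, and record them as lysed in liquid.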